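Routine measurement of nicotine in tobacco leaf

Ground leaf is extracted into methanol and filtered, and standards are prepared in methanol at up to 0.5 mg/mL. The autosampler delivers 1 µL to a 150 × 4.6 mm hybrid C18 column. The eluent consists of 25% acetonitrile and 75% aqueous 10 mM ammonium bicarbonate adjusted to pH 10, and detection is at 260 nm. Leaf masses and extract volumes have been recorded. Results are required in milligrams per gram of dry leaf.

Run the methanolic extracts as they are. A microliter of methanol can cause shifting, distorted peaks when protonated nicotine is retained by a dilute chaotropic anion, such as 5 mM hexafluorophosphate in acid. This eluent is at pH 10, where nicotine is almost entirely neutral and is retained directly by the C18 phase. The bicarbonate serves as a buffer. Ordinary volume rules therefore apply, and 1 µL is comfortably small against a void volume of about 1.5 mL. Extra salt and solvent exchange are unnecessary.

1. Prepare fresh buffer and check its pH before adding acetonitrile. Keep the bottle capped, because loss of ammonia or carbon dioxide changes the pH.

2. Equilibrate with at least ten column volumes, continuing until the baseline is steady, so that early and late samples meet the same conditions.

3. Inject a methanol blank to reveal carryover or background near the nicotine peak.

4. Make the customary replicate injections of a standard. Apply the laboratory's limits for area precision, retention and tailing to confirm that the instrument is working properly.

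5. Run at least five standard levels and fit area against concentration. Inspect the residuals, since a high correlation coefficient can conceal curvature.

6. Inject the extracts at the same volume, with a check standard after about every ten to detect drift. Dilute any extract above the calibration range with methanol and repeat it, because the line is unverified there.

7. Calculate the content as c × V × D/m, where c is the measured concentration in mg/mL, V is the extract volume in mL, D is the dilution factor and m is the dry mass in grams. Using dry mass keeps moisture from biasing the result.

8. Flush out the buffer with water and acetonitrile afterward, because storage at high pH shortens column life.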